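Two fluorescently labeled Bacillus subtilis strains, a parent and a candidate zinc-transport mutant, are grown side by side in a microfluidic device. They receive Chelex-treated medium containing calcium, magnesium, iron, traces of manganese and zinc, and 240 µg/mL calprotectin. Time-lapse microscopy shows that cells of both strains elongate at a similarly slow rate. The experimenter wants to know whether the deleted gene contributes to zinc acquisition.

Elongation under calprotectin reflects the supply of manganese as well as zinc.

1. Why might the strains look alike?

Both may lack manganese, which better zinc transport cannot replace.

2. What should the main feed contain?

It should contain 25 µM manganese and no added zinc. This dose captures only 240 ÷ 24 = 10 µM manganese, so zinc alone becomes limiting.

3. What would support a transport defect?

The mutant should elongate more slowly than its parent until zinc is restored. Results vary between labs, so first check manganese tolerance and several calprotectin doses in your device.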